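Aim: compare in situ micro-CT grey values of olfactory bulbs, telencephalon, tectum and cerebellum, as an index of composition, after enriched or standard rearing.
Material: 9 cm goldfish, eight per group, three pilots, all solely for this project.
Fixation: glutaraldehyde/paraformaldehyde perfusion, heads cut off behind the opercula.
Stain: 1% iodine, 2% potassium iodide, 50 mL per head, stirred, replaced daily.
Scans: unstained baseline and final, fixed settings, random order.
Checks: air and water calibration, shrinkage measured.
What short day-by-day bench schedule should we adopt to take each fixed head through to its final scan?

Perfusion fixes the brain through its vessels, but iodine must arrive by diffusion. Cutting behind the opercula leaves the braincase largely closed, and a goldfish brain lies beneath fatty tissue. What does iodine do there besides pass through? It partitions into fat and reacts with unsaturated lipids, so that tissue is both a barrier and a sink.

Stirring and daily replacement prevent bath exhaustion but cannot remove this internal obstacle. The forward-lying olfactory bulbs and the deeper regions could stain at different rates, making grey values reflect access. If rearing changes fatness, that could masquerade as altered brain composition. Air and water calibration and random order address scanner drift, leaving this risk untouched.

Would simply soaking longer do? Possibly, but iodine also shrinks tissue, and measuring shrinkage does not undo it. The pilots should set the duration. As an empirical starting point, four days can suffice at this size without opening the skull.

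Would a fully stained brain then give trustworthy grey values? The beam also crosses everything else that has taken up iodine. Here there is a problem suggested by a small amount of experimental evidence, which could not be predicted from this protocol: the lenses can become dense enough to cause beam-hardening artefacts in nearby tissue. The size of the bias is unmeasured, and an unstained baseline will not show it. Staining one pilot with its lenses in, then scanning before and after removing them, would reveal it here.

Adopt lens removal for all sixteen study heads. On day 0, scan unstained, incise each eye where cornea meets sclera, cut the lens attachments and lift out the lens, leaving the eye cup. Start staining in 50 mL. On days 1 to 3, replace the solution, and on day 4 take the final scan. Run the pilots first with daily scans, extending the schedule for every head if any region remains understained.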